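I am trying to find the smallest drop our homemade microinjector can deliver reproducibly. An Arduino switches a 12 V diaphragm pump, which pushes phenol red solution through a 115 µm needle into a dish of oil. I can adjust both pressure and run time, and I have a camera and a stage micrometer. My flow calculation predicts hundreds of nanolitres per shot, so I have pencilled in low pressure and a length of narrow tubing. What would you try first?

Try maximum pressure for 10 ms, without the narrow tubing. Your calculation assumes steady pressure, which the needle probably never sees while the pump spins up. Low pressure needs longer pulses to eject reliably, roughly doubling the minimum volume.

Photograph several drops beside the micrometer and use V = πd³/6. Holding pressure constant, cut the duration in 1–2 ms steps until ejection turns erratic, then go back one step. Something near 25 nL is plausible, though that figure is only lightly tested, so check a new batch. Lower the pressure if jetting occurs.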